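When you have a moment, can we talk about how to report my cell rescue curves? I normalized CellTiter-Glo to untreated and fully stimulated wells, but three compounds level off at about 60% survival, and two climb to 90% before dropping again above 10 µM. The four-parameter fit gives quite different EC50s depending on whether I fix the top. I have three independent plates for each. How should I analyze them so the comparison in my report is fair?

I'd let the top float and report both potency and maximal rescue for every compound. Fixing it at 100% forces a plateau that your partial rescuers never reach, which distorts their EC50s. Apply the same rules throughout:

- Normalize each plate to its own controls and fix the bottom at 0%, provided the low doses sit there. Call the axis "% rescue", since zero means stimulated cells and CellTiter-Glo measures ATP.
- For the three that level off, report the fitted top and relative EC50. With a 60% plateau, that is the concentration giving 30% rescue, so it can flatter a weakly protective compound.
- For the two that turn down, fit only the rising part and plateau. Use one stated rule, such as excluding doses beyond the peak where mean rescue falls by more than 15 percentage points, and show those points as open symbols. If no plateau remains, give the observed maximum and mark the EC50 as approximate. A bell-shaped model is only worthwhile with several points on each limb.
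- Add the concentration giving 50% absolute rescue as a common benchmark, noting that it will be imprecise for curves topping out at 60%.
- Fit each plate separately, averaging technical replicates, and report the geometric mean EC50 with its 95% confidence interval and the mean top with its SD, with n = 3. Run any comparisons on log EC50. If individual fits are unstable, share the Hill slope across that compound's plates.

The drop above 10 µM is most likely toxicity, though precipitation or luciferase inhibition could also do it. One plate of compound on unstimulated cells, with matched DMSO and a look down the microscope, will help. If the signal falls but the cells look healthy, test the compound against an ATP standard without cells.

In the report, show all the curves on the same axes and describe the two groups as partial rescuers and near-complete rescuers with a limited concentration window.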